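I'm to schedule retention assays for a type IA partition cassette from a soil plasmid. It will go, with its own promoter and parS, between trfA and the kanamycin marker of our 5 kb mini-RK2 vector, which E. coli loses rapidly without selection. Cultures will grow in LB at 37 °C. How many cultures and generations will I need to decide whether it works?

Mini-RK2 can be too stable to reveal any improvement, but ours is lost quickly, so that's no concern.

What bothers me is that the part under test sits beside the genes that keep its carrier going. A protein that loads at one site and creeps along DNA can shut down its neighbours, and that harm can cancel the benefit being measured. ParB spreads several kilobases from parS, which puts trfA and the marker within reach. Retention could then look no better than the empty vector's, and extra replicates would only make me surer that a working cassette was dead.

So the construct comes before the calendar. I'll put one symmetric, high-affinity lac operator on each side of the cassette, leaving all backbone genes outside, and add lacIq to the plasmid. Bound LacI probably blocks the spreading. The evidence is narrow, but operators without the extra repressor can leave a good cassette looking useless. I'll omit IPTG and run empty and cassette vectors, each with and without lacIq, in three independent cultures apiece. That makes twelve cultures, plated nonselectively at 0, 20 and 40 generations.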